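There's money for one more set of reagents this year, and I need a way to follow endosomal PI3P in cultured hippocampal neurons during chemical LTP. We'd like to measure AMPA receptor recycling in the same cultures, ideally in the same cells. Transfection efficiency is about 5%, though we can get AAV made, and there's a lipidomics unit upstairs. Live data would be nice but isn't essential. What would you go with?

I'd buy or make purified, fluorescent 2xFYVE protein and stain after fixation. It avoids transfection and can't disturb recycling, as expressed probes can by sequestering PI3P.

1. Feed live neurons an extracellular GluA1 antibody for 15 minutes, allow 30 minutes of internalisation, and block remaining surface antibody with unlabelled Fab.
2. Stimulate for 3 to 5 minutes with 200 µM glycine in magnesium-free buffer containing bicuculline and strychnine.
3. Fix in 4% formaldehyde at 0, 5, 15 and 30 minutes, then label resurfaced receptor.
4. Permeabilise with 20 µM digitonin (Triton extracts PI3P) and stain for PI3P and internal receptor.

Check that 1 µM VPS34-IN1 removes the puncta. If live kinetics become essential, use weakly expressed AAV 2xFYVE, checking both recycling and Rab11 distribution against uninfected neurons. In fibroblasts, even modest expression can disperse Rab11 endosomes while transferrin recycles normally, though neurons may differ. Lipidomics would lose the endosomal and single-cell information.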